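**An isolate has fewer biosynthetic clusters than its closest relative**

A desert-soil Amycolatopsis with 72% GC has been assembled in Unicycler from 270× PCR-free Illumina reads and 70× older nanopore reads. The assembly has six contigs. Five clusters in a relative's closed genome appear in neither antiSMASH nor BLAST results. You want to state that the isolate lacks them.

**Possible cause:** The clusters may be in your reads but not your contigs. Unicycler depends on a short-read graph, which can be incomplete at very high GC. The shortfall can reach a tenth of the genome or more. Deep coverage, PCR-free preparation and a low contig count do not exclude it.

**Fix:** Start again with only the long reads, using an assembler such as Canu. Apply Illumina polishing afterwards, since older nanopore errors break gene calls. Annotate the old and new assemblies, and compare them by nucleotide alignment, counting split clusters once.

**Confirmation:** Align the raw nanopore reads to the relative and inspect all five loci.

- If reads cover a cluster throughout, treat it as present.
- If it has no specific coverage and the new assembly also lacks it, report absence. Reads linking its flanks strengthen the case.
- If the evidence is unclear, write "not detected in this assembly" and give the method.

**Caution:** Outcomes are inconsistent across labs, and little has been tested above 70% GC. Run these checks before blaming either the software or the biology.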